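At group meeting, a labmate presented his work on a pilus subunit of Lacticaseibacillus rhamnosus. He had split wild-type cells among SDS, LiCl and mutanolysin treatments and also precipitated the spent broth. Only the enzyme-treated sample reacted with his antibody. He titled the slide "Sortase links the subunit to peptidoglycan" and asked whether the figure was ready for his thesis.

The figure supports only the title "The subunit is tightly associated with the wall." Even without sortases, a subunit can stay out of the broth, withstand both washes and be freed when the wall is dissolved. He should compare every fraction with those of a motif mutant or a completely sortase-free strain. Deleting just the housekeeping enzyme could leave a pilus sortase active. Redistribution into the broth or washes would support anchoring that depends on the motif or on sortase, while demonstrating the peptidoglycan bond itself takes chemical analysis.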